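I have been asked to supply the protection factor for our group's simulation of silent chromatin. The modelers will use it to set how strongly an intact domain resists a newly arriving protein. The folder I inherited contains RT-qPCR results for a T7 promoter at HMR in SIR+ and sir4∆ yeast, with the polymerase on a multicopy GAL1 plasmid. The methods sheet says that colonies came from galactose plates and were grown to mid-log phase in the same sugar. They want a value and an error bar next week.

The galactose plates are what matter here. These cells had been making polymerase for many generations before harvest, whereas the simulation concerns a first encounter. Silencing holds T7 back well initially and then leaks, so I could hand over a factor of two or three when early protection is a hundredfold or more. No error bar would reveal that. Escape during brief openings might explain the leak, though that is unproven.

I need fresh cultures that have stayed off galactose, even on plates. I will grow three separate starters per genotype overnight at 30°C in synthetic medium with 2% raffinose and plasmid selection. Glucose would slow the response. In the morning I will dilute to OD600 0.15, wait for 0.7, save a zero sample, and bring galactose to 2% from a warm 20% stock.

I will collect at 0.5, 1, 2, 4 and 8 hours, topping up with warm galactose medium to stay around 0.7–0.8. Each collection gets two pellets, one for RNA and one for protein, snap-frozen immediately and kept at −80°C.

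My cDNA must come from random-primed total RNA, as polyadenylation appears incomplete. The factor at each time is (reporter/control in sir4∆)/(reporter/control in SIR+). I expect to use two hours. The basis for that choice is narrow, so a pilot must show a strong mutant signal with SIR+ barely above baseline.

I also need polymerase immunoblots throughout to establish equal induction, polymerase-free strains to reveal background RNA, and a dilution series of sir4∆ RNA to locate the detection floor. If SIR+ falls beneath it, I can supply only a minimum.

The modelers will get the early ratio, its spread across cultures and its induction time. I will warn them that it cannot separate blocked binding from later inhibition, and that it may not apply to other proteins, such as Gal4.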